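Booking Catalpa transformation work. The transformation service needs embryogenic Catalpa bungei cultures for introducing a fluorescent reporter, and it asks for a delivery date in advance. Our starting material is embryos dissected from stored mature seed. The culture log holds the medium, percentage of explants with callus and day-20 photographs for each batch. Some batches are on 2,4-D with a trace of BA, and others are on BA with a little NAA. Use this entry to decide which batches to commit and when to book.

1. Rescore the photographs as green, yellow or brown, and commit batches with green, compact callus. Overall percentages mislead because the brown tissue typical of low-BA 2,4-D plates dies when subcultured.

2. Replace brown batches now, using MS plus 1.5 mg/L BA and 0.2 mg/L NAA in the dark. Cytokinin-dominant medium favors the green precursor tissue.

3. Schedule a lighted passage on DKW plus 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Green callus is not ready to deliver and must first become yellow-green.

4. Allow another 20 days for yellow-green pieces on 1.5-strength MS plus 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Embryogenic tissue appears after this return to MS salts.

5. Pencil in a date at least nine weeks from plating, because there are three passages to complete. Promise only a few cultures per hundred explants.

6. Confirm the booking once you see somatic embryos under the microscope. Support for this schedule is limited to one genotype, and your seed may behave differently.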